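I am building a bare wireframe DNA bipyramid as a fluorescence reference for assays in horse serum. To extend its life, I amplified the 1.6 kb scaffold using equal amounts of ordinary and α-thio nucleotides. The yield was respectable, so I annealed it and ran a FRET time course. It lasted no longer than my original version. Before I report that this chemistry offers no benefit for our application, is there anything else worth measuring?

That report would mistake an excessive dose for an ineffective modification. At 50% α-thio-dNTP, the polymerase copes, but the scaffold folds poorly and leaves easy targets for nucleases. The useful range is much lower, at about 15–20%, where roughly twice the usual proportion can remain after ten hours. Testing only zero and half skips over it.

First look at your existing batch by atomic force microscopy alongside the original, watching for unfolded strands. Do not spend time raising the staple concentration, since that is unlikely to repair it.

Then remake the scaffold with each base supplied as 40 µM thio and 160 µM normal nucleotide. Include 0, 10, 15 and 35% preparations, because the peak is only approximately known and your geometry could shift it.

Incubate everything in the same horse serum. Convert donor emission with and without acceptor to E = 1 − I_DA/I_D, and add DNase last. Your intact fraction is (E − E_digested)/(E_initial − E_digested). Base your conclusion on those values together with the images, since the dyes report only local integrity.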